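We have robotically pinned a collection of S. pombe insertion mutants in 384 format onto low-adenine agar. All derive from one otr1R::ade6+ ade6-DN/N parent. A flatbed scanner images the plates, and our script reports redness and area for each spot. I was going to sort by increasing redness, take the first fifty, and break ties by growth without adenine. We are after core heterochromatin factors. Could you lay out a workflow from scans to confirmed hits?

The redness of a strain that has lost heterochromatin depends on its endogenous ade6 allele, whether a scanner or a person judges it. With ade6-m210, clr4∆ is close to white, but with your ade6-DN/N it is plainly pink. Your sort could fill the list with chaperone mutants, transcription mutants and strains unable to make pigment, while core factors miss the cutoff.

1. Verify the allele, then repin with the parent and an ade6-DN/N clr4∆ reporter strain at several positions per plate. Keep conditions fixed, for example four days at 30 °C. The color evidence is qualitative and mixed across laboratories, so check where clr4∆ actually falls on your scale.

2. Rank spots by how close their redness is to that plate's clr4∆ controls, and take those within or near the control range. This change matters most. Put much whiter spots on a separate list only if noncanonical regulators interest you, and test their reporter transcript by RT-qPCR before calling them desilenced.

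3. Restreak candidates next to both controls. Drop your tiebreaker, since chaperone mutants grow better than clr4∆ without adenine. Demote strains that are markedly slow or temperature-sensitive on rich medium.

4. Measure tlh or cenH RNA by RT-qPCR, because RNAi mutants are pink too. These transcripts rise strongly with general heterochromatin loss and remain largely silent in RNAi and chaperone mutants.

5. Finish with H3K9me2 ChIP at native dg repeats and tlh, normalized to act1. A clr4∆-like hit drops to background at both. Expect an RNAi mutant to keep roughly a third to a half of the normal dg signal and to retain the mark at tlh. Both classes lose it at the reporter, so that site cannot separate them.

The scans only enrich for hits, and the share of pink spots that will pass is unknown.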